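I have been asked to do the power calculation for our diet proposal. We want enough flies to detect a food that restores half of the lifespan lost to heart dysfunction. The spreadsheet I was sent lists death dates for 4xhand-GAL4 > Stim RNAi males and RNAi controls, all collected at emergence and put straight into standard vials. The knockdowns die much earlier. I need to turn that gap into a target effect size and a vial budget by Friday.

Survival gaps from 4xhand-driven Stim or Orai knockdown include the cost of damaged wings, probably because hand is also active in wing hearts. My target could thus be about 2.5 times too large, leaving us underpowered. That factor is too uncertain to use as a correction. I will request a pilot with both wings clipped from all knockdowns and controls on eclosion day, then subtract the knockdown median lifespan from the control median. Half that gap becomes my target, once I have checked the gap against wing-sparing tinC-GAL4.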